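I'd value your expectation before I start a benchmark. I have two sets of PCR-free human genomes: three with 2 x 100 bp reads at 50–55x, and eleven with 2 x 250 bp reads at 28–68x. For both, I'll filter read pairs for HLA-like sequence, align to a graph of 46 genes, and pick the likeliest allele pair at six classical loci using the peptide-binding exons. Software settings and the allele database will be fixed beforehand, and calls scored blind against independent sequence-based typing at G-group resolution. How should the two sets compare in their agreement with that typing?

Following the reads through, the first concern is whether enough survive at your lowest depth. At 28x, each allele starts with roughly 14x, and PCR-free libraries cover these GC-rich exons fairly evenly. Even if filtering and poor read ends cost a third, about nine reads would support each distinguishing base. Losses would have to be much heavier before dropout became common, so depth should cost an occasional call at most.

Reads could also be discarded as too divergent, or assigned to a paralogue. An HLA-wide filter limits the first loss, and the 46-gene graph gives paralogous reads their own destination. The 250 bp reads help with placement and with linking variants, but paired 100 bp reads at 50x usually suffice. Variation outside the peptide-binding exons is left behind, but G-group scoring ignores it too.

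I'd expect both sets to agree very well with the typing, roughly 97–100%, with no discernible difference. That means perhaps zero or one mismatch among 36 alleles, and zero to four among 132. A single error moves the smaller set by nearly three points, so don't interpret a small gap as an effect of depth or read length. Check any mismatch for local coverage and for an error in the reference typing.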